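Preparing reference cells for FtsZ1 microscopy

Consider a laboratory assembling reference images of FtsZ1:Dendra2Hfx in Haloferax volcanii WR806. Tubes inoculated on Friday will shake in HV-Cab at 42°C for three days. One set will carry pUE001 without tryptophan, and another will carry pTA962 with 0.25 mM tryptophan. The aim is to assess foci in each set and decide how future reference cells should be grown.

Equally common foci can differ greatly in brightness and persistence. Both stationary cultures contain foci in most cells, so frequency alone does not separate them. The typical pTA962 focus is solitary, large and about an order of magnitude brighter than the multiple small spots of uninduced pUE001. The small spots clear within 12 hours of tryptophan-free regrowth, whereas 18 hours of induced regrowth leaves foci in approximately half of pTA962 cells.

A useful assessment therefore reports intensity, size and number together with frequency, and treats normal rings as a separate class. Hold imaging settings constant, with dim spots detectable and bright ones below saturation. Supplemented plasmid-free cells define the background.

Omitting inducer is only part of preparing a clean reference, because the stationary spots must also clear. Signal falls as they do, leaving only faint midcell rings by 18 hours. Use pUE001, whose trpA gene lets WR806 grow without tryptophan, and supply 0.45 mM uracil and 0.16 mM thymidine. Exclude tryptophan from all its cultures, and collect reference images 12 to 18 hours after dilution into fresh medium.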